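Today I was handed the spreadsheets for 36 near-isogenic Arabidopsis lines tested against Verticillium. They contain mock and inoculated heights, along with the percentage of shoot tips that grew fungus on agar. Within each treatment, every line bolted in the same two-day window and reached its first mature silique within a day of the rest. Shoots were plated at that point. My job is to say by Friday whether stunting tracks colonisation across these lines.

These numbers arise as the fungus enters a growing shoot around flowering, so both can depend on a line's pace. Where maturity varies widely, slow lines can be more stunted yet less colonised, linking traits that have separate loci. My lines bolted and matured together, so that route is closed and I can compare the traits directly. I will divide each line's mean inoculated height by its mock mean, plot that against colonisation, and report the ordinary correlation with an interval from bootstrapping lines. No maturity adjustment is needed.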